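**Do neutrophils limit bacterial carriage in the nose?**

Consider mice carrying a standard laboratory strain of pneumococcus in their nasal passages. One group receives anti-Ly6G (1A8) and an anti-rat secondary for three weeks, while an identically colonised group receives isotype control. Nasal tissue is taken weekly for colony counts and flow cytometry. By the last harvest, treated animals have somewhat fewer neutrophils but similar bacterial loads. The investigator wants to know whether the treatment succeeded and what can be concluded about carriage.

The usual approach is to compare total neutrophils between groups, but this merges two populations that may respond differently. Sustained treatment can keep nasal Siglec-F+ neutrophils low while reducing Siglec-F− neutrophils only irregularly. Imagine that controls have 4,000 positive and 6,000 negative cells, and treatment leaves 400 and 5,600. The total falls by 40%, suggesting a weak treatment, although one subset has fallen by 90%.

Each population therefore needs its own measurement throughout the experiment. Sample both groups on days 7, 14 and 21, with naive animals as a baseline. Use the nose itself, since blood, marrow and spleen contain too few Siglec-F+ neutrophils to confirm their loss. Shortly before euthanasia, inject fluorescent anti-CD45 intravenously to mark circulating cells. If the lungs were exposed, handle them separately.

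Stain surface antigens first, leaving Siglec-F and CD11c out of any dump channel. Stain Ly6G after fixation and permeabilisation, because 1A8 occupies the surface epitope. Select live, single CD11b+ Ly6G+ leukocytes lacking the intravenous label, and place the Siglec-F boundary with a fluorescence-minus-one control. Siglec-F+ cells without Ly6G are eosinophils. In controls, confirm that Siglec-F+ neutrophils have more CXCR2, CD11c and CD49d, and less CD62L, than their negative counterparts.

Most importantly, present percentages and absolute counts for every subset, tissue and day next to the totals. Calculate depletion as 100 × (1 − mean treated count / mean time-matched control count), give confidence intervals, and judge success for each subset independently.

These values set the limits of the conclusion. If Siglec-F− cells persisted, they might still be controlling carriage, so similar loads do not show that neutrophils are dispensable. Had loads changed, the lost subset would be implicated, though not exclusively, because the antibody binds both.

The evidence for uneven depletion is narrow, its mechanism is unknown, and laboratories do not all agree. Investigators should establish its direction and size in their own model.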